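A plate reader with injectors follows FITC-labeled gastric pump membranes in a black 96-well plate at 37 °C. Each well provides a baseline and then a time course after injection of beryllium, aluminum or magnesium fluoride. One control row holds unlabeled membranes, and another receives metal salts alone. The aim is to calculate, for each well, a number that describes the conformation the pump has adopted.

After correction for background, dilution and drift, a well's signal is F = A × C × Q. Here A covers dye amount and optics, C is conformation-dependent brightness, and Q is the fraction of emission surviving reagent quenching, initially 1.

Dividing by baseline cancels A:

100 × (F − F₀)/F₀ = 100 × (Q × C/C₀ − 1).

This measures conformation only when Q stays near 1. Because C changes by only about 8%, modest quenching can overwhelm it. With 1 mM AlCl₃ and 4 mM NaF, quenching is large, leaving one measurement with two unknowns. Neither control row supplies Q, since one has no dye and the other no complex. Free dye cannot supply it either, because bound dye may respond differently.

Therefore, omit the aluminum wells and characterize that state structurally. Calibrate C/C₀ with true E2P wells (5 mM MgCl₂, 5 mM phosphate). Compare beryllium (1 mM BeSO₄, 4 mM NaF) and magnesium (5 mM MgCl₂, 10 mM NaF) with them after nine minutes in potassium-free buffer.

The chemistry behind Q remains uncertain. To detect interference, inject each full mixture onto free dye and denatured labeled membranes, checking pH.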